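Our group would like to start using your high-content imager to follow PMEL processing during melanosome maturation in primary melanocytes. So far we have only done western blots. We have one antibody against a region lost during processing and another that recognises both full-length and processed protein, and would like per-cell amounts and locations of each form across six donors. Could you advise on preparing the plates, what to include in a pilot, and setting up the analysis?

Start with one pilot plate using a lightly and a heavily pigmented donor. Your antibodies can report accessible precursor and total PMEL, but subtraction will not give the amount processed, because their efficiencies differ and epitopes become buried as fibrils form and melanin accumulates. Location needs checking too, since precursor with a hidden epitope looks processed. I would add HMB45, which mainly marks processed, fibrillar PMEL.

Use black, optical-bottom 96-well plates, seeding about 5,000 and 10,000 cells per well to find a density where dendrites remain separable. Fill the outer wells with PBS, and match passage and medium across donors. After 48 hours, fix in 4% formaldehyde for 15 minutes, block in 3% BSA and apply primaries overnight at 4°C. They need different hosts or isotypes, or direct labels. Include nuclear and whole-cell stains.

In the pilot, compare 0.1% saponin with 0.1% Triton at three antibody dilutions, in duplicate. Include unstained and secondary-only wells, PMEL knockdown or negative cells, and each primary alone to reveal bleed-through and competition. If possible, add cells showing only precursor on a reducing blot, such as PMEL-negative cells expressing a cleavage-resistant mutant, stained and imaged identically. A few hours of brefeldin A should enrich precursor (confirm by blot), but cannot replace this control because existing fibrils will remain. Use separate wells for TYRP1 and a Golgi marker.

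Image confocally at 40x or 60x, with a short z-stack and brightfield for pigment. Aim for at least 300 cells per condition, setting exposures below saturation on the brightest sample and then keeping them fixed.

For analysis, correct uneven illumination, then segment nuclei, cells and puncta. Export background-subtracted integrated intensities, puncta counts, per-punctum channel ratios, marker overlap and distance from the nucleus. If the precursor-only control also has total-only puncta, or is unavailable, leave such puncta unassigned until confirmed independently, for example by blotting organelle fractions. If both signals fall as pigment rises, suspect masking or light absorption, and keep blots as your measure of processing, including the insoluble fraction where fibrils collect.

Once the controls separate clearly, run all six donors on each plate in triplicate wells, on three occasions, treating donor as the biological replicate. Please bring your blots and antibody epitope details to the first session so we can choose channels.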